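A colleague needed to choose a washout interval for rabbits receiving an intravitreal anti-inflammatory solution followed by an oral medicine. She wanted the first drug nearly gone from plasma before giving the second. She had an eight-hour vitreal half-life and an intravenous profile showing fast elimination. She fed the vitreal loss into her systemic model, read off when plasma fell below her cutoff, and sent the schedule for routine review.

Measure plasma after the eye injection before approving this washout. Draw blood at close intervals from the first hour through 24 hours, continuing to at least 48 hours and until levels pass below the cutoff.

The calculation assumes that drug enters blood the moment it leaves the vitreous. An intervening stage can take almost as long again, so even a quickly eliminated compound may peak at 10–24 hours instead of around 2. Second-day concentrations could then be two or three times her prediction.

She should simulate her current model beside one with a transit amount B, where dB/dt = k1·A − k2·B, A is the vitreal amount and k2·B enters plasma. For planning, let k2 range from k1/3 to 3·k1. Once samples arrive, estimate k2 with the vitreal rate k1 and the systemic rates locked. Take the washout from whichever model reproduces the rise, peak and tail, since their total areas are identical.

Her original schedule may survive. Support for the delay is limited and inconsistent, and some drugs peak long before one vitreal half-life.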